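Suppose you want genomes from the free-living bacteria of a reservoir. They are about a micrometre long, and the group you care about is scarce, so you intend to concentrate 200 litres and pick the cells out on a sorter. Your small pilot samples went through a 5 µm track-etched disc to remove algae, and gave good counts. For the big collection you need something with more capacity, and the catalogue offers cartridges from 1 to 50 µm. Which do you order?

Many of you will say twenty, since that leaves a twentyfold margin. But the number tells you which large things are stopped. It makes no promise about small things getting through. Your disc is a thin sheet with separate holes. A fibrous cartridge is a thicket, and a bacterium can lodge anywhere inside it. At 20 µm you might lose a third of your cells or more, and folding the material into pleats does little to help.

So order a few 35 µm pleated polypropylene cartridges. That grade can rival the disc, although the evidence is narrow and your bacteria may behave differently.

To find out, send a dilute culture of similar cells through the entire apparatus at the real pumping speed, several times with each prefilter. Count by flow cytometry. Concentration times volume at the end, over concentration times volume at the start, is your recovery. Divide the cartridge's figure by the disc's, which cancels the concentrator's losses. If you get well under one, go coarser. Then confirm with 200 litres of reservoir water, because trapped debris can alter what passes. More algae will slip through, and your sorter will deal with them.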